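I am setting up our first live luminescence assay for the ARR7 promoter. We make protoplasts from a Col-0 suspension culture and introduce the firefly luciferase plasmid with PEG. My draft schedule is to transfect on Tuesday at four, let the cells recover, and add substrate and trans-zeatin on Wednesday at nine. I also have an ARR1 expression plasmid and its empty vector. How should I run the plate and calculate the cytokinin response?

Move the transfection to Tuesday morning and measure that afternoon. This matters more than any other choice in your plan.

Your plasmid is expressed even without cytokinin. By Wednesday the wells would be bright, but most of the induction could be hidden, probably by luciferase already present. With background B and hormone-dependent signal S, the fold change is 1 + S/B, which sinks toward one as B rises. Dividing by each well's starting value leaves that problem intact.

1. Finish the washes at 09:00 and hold the protoplasts near 25°C.
2. At 15:00, divide each transfection into at least four mock and four hormone wells. Add D-luciferin to 200 µM.
3. Read immediately and then every 5 minutes for an hour. Make sure the paired wells agree.
4. At 16:00, add trans-zeatin to 1 µM or matching solvent, and restart the reader straight away.
5. Let it run for up to 10 hours. A fast promoter should peak around 17:00 to 18:00.
6. Integrate each trace from 16:00 onward. Report treated area divided by mock area as fold induction, and treated area minus mock area as hormone-specific activity.

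Include a transfection with ARR1 as a positive control. A type-B regulator can increase hormone-specific activity roughly 5- to 30-fold, though background may climb too. Balance total DNA with your empty vector, since extra plasmid reduces reporter output.

The six-hour figure comes from a single culture, so try rests of 4, 6 and 8 hours beside your overnight schedule once. Keep whichever gives the clearest gap between hormone and mock relative to well-to-well scatter, even if it is dimmer. If you see plenty of light and little induction, shorten the rest first. Then use qPCR on a native cytokinin target to see whether the cells are responding, as they can even when the reporter looks flat.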